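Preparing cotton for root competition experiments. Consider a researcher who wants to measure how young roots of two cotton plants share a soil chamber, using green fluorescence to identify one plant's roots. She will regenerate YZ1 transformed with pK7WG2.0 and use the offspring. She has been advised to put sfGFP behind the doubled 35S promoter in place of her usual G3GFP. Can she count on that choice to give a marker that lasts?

Yes. With this cultivar, vector and promoter, sfGFP stays bright in somatic embryos and remains visible in regenerated plants and the next generation. Clover does too. She should still maintain several independent lines, as with any reporter, and select those whose young roots are clearly fluorescent.

Had she kept G3GFP, the callus would have given her no warning. It looks comparable to the other two at that point, then turns pale in embryos four months after transformation. She would be investing in plants whose marker had already weakened, and any faint roots could be assigned to the wrong neighbor. The reason for the fading has not been determined, although bright sfGFP embryos show that the promoter can function at this stage.

The recommendation covers her system. A change of species, cultivar or promoter, or an untried variant, calls for following independent lines through differentiation before relying on the signal. For the experiment as planned, she should build the sfGFP construct, save seed from several bright lines, and image young roots.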